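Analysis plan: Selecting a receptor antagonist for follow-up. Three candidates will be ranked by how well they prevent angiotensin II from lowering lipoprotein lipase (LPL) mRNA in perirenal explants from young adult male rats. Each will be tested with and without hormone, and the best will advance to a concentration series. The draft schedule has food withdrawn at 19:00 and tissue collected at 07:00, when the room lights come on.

The draft combines a 12-hour fast with collection at lights-on, and either can leave the antagonists with no response to block. Angiotensin II lowers LPL mRNA in fed rats' perirenal fat taken 6 or 12 hours after lights-on, but not detectably at lights-on, at mid-dark or after such a fast. Every candidate could then appear to hold LPL at vehicle levels, and the ranking would reflect noise. The procedure is amended as follows.

1. Donors will have food until euthanasia.
2. Collection will be at 13:00. Mid-morning will not be substituted, as responsiveness then is not established.
3. Only perirenal fat will be used, since the hormone raises LPL in inguinal subcutaneous fat.
4. Preculture will be the same length in every run. Whether timing still matters after about two days in culture remains unsettled.
5. Each rat will supply explants for vehicle, hormone alone, each candidate alone and each combination. Hormone exposure will be 1 µM for 12 hours, a reference dose far above circulating levels.
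6. Using log2 normalized expression, we will calculate S as vehicle minus hormone, and A as candidate alone minus candidate plus hormone, within each rat. Percent blockade will be 100 × (1 − mean A / mean S), with uncertainty estimated across rats.
7. Ranking will proceed only if S is clearly above zero. Otherwise, we will check food access, depot, peptide and explant health.

Any proposed alternative hour will first be compared with 13:00, using several fed rats per time, identical preculture, and 12 hours of vehicle or 1 µM hormone. This tests whether timing matters without identifying a cause. Clear and similar suppression at both times will permit the change, while a better response at 13:00 will rule it out.

We will advance the candidate giving the greatest blockade in fed, six-hour tissue with a confirmed hormone response.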